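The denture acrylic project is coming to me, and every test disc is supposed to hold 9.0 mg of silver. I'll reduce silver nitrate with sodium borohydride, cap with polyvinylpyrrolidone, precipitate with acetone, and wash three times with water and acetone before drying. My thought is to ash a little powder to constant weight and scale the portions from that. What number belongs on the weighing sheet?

Ash will only give me a ceiling. Silver powder prepared this way keeps sodium borate despite those washes, and borate won't burn off, so my discs would get too little metal.

I'll look for the borates tincalconite and borax by X-ray diffraction. That misses polymer and noncrystalline salt, so whatever it shows, I'll digest a weighed sample of the finished powder in nitric acid and measure silver by plasma emission spectroscopy. Silver mass over sample mass gives my fraction. The sheet gets 9.0 mg divided by that fraction.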